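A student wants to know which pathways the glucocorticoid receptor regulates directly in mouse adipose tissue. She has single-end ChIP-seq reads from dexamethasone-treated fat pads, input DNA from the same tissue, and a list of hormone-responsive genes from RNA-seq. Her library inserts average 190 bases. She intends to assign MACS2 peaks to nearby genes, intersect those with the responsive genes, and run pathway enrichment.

Question 1. How could her input distort the pathway results?

Given a control, MACS2 estimates local background from it instead of from the surrounding 10 kb of ChIP. Where a sparse or uneven input underestimates that background, noise becomes significant. Calls can multiply severalfold, making unbound genes look like direct targets.

Question 2. What should she run before assigning genes?

She should call peaks with and without `-c`, using `--nomodel --extsize 190 -g mm -q 0.05` both times, because an underestimated fragment length can also inflate calls. After removing blacklisted regions, she should record counts and overlaps. For shared peaks and each run's unique peaks separately, she should compare summits with flanking coverage, and receptor motif frequency with matched random regions. Pooling lets strong peaks conceal weak ones.

Question 3. Which list goes into the enrichment?

If the input mostly adds flat, motif-poor peaks, she uses the no-control list, minus sites with obvious input pileups. If it removes artifacts or adds convincing peaks, she keeps it. Established targets such as Fkbp5 should remain. Evidence for this problem is narrow, so her own comparison must decide.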